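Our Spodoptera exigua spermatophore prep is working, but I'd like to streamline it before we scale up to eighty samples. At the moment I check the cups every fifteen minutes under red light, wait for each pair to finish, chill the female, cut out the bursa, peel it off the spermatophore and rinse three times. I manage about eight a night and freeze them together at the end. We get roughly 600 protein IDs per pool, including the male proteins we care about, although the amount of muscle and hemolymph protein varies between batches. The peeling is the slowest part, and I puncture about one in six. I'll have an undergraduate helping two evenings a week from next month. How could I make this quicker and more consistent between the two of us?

You may be able to skip dissection, because an S. exigua male will finish his spermatophore without the female. Watch for coupling, ease the pair apart after five minutes, and keep him in a clean cup. Collect the completed spermatophore and snap-freeze it at once, since his own proteases still act. This should reduce muscle and hemolymph, but timing, yield and equivalence to natural spermatophores are uncertain, so pilot it first.

If that fails, or you need proteins as processed inside the female, snap-freeze each female as soon as you find the pair apart, store her at -80°C, and dissect in daytime batches. Start more pairs together at lights-off and keep the fifteen-minute checks. Try a few first, since freezing can change how the bursa peels.

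Thaw one female at a time and work in cold PBS on a chilled dish. Rather than peeling, hold the bursa by its duct, slit the wall with spring scissors away from the bulb, and ease the spermatophore out. Change dishes once the bursa is free of the abdomen, because carryover probably explains your variable muscle and hemolymph. Keep three rinses, but make them five seconds each in fresh drops, and put each finished sample straight onto dry ice.

Have the undergraduate run pairing and freezing while you collect or dissect, which removes most operator variation. If you both dissect, have them practice on ten to twenty spares and split every treatment between you. Log operator, time to freezing and punctures, and keep punctured or partial samples out of the pools.

Before scaling up, compare two or three pools each way for your male proteins, actin, myosin and lipophorin, then use one method throughout. If freezing females makes things worse, dissect fresh with the same slit. Leaving the bursa on is quick, but female protein could mask your scarcer targets.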